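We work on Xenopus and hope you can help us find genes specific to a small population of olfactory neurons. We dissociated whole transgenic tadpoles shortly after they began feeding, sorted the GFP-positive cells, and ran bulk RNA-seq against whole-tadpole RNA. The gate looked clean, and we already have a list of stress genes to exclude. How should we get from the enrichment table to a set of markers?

Your tadpoles were feeding and were dissociated whole, so differentiated digestive organs went into the sorter. Their cells can enter a clean-looking gate through autofluorescence or weak transgene activity. Once overrepresented, even as a small minority, they can lead the table, because abundant, exclusive transcripts show nearly their full enrichment while background compresses modest neuronal ones. Your stress filter will not remove them.

Begin by identifying the home tissue of each leading gene. If pancreatic enzymes or another organ's products appear together, suspect co-sorting and flag other genes with the same pattern across replicates. I am extrapolating from zebrafish larvae, so this inspection is also your check on whether the problem occurs in your frogs.

Then find established genes restricted to your neurons, and sample candidates down to their positions, even if those seem disappointingly low. Test them by in situ hybridization in intact tadpoles, examining the viscera as well as the nose. Allow for many failures, and do not substitute qPCR on the sorted RNA, which shares any contamination.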